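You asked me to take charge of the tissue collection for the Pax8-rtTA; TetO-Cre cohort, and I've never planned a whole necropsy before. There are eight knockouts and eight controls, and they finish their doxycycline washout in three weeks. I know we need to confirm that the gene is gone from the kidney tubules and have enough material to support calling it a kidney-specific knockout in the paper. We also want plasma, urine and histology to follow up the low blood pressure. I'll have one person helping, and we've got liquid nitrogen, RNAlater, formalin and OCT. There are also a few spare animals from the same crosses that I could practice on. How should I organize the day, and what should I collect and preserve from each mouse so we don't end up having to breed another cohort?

Split the cohort over two mornings, with four of each genotype per day in alternating order, allowing 20 minutes per mouse. One of you dissects while the other weighs, preserves and records. Rehearse on the spares with prelabeled tubes. Collect urine the week before, ideally over 24 hours in metabolic cages after acclimation, or otherwise as spot samples, and finish any blood pressure measurements.

Weigh each mouse, anesthetize consistently and draw cardiac blood into lithium heparin, since potassium EDTA ruins electrolyte measurements. Spin promptly at 2,000 g for ten minutes and freeze aliquots for electrolytes, renin and aldosterone.

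After euthanasia, weigh both kidneys. Cut one transversely, fixing half in formalin for 24 hours before transfer to 70% ethanol, and freezing half in OCT. Divide the other into cortex and medulla, snap freezing separate pieces for DNA, RNA and protein. Nontubular cells retain the gene, so confirm tubular loss by immunostaining or in situ hybridization.

For specificity, freeze and fix liver, because Pax8-rtTA is also active in some hepatocytes and may qualify your claim. Freeze thyroid, adrenals, heart, aorta, lung, brain, spleen, colon, muscle and gonads for recombination PCR and expression, plus tail for regenotyping. Clean instruments between organs, since stray kidney DNA gives false recombination bands. Store frozen samples at minus 80°C, and use RNAlater for backup kidney pieces.

Any organ list can miss recombination in a small structure. If we have this driver with a fluorescent reporter, give a few the same doxycycline course, survey them under a fluorescence stereomicroscope before necropsy, and add positive sites to your list. Otherwise, limit the paper's claim to the tissues tested and name the liver exception.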